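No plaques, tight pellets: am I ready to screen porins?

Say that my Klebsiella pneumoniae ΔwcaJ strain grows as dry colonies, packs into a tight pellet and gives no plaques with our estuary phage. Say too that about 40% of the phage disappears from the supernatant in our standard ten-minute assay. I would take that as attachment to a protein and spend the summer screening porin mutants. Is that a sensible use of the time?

Hold off, because none of those traits shows that the capsule is completely gone. In the K2 strain K7, mutants lacking wcaJ, GT-1 or GT-2 are all rough, pellet tightly and give no plaques with GH-K3. Yet in an hour they bind most, about half and under a tenth of that phage, respectively. The first two also keep polysaccharide running above 250 kDa. The picture is inconsistent between labs, so establish what your own strain does.

1. Obtain at least one more mutant, affecting a different capsule gene. The choice of mutant can shift the answer about tenfold, so this is the most valuable addition.
2. Set up each strain at 2 × 10⁹ CFU/ml with phage at 2 × 10⁷ PFU/ml, at 37°C. Include medium with phage alone, plus a wild-type tube sampled before new phage is released.
3. At 10 and 60 minutes, remove the cells from a sample and titre the liquid. The bound fraction is 1 − (titre with cells ÷ titre without). Your 40% could roughly double by the second reading, whereas poor binders stay low.
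4. Extract 10⁹ CFU of every binding mutant and the wild type with hot water-phenol. Remove protein, nucleic acid and LPS.
5. Load the extracts side by side on 12% SDS-PAGE and stain with alcian blue. Use a separate silver stain for LPS.
6. Compare where the material runs. Measuring total polysaccharide will not do, as a rough mutant can have as much as its parent.

A high band might be incomplete capsule that holds the phage, but the stain cannot identify it, and exposed OmpC or LPS could still be responsible. Your first move in that case is to treat cells with a capsule-specific depolymerase and ask whether the band and the adsorption go together.

A mutant that stays at background for the full hour supports capsule dependence. Commit your summer to the screen if binding persists on cells that you have chemically shown to lack capsule.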